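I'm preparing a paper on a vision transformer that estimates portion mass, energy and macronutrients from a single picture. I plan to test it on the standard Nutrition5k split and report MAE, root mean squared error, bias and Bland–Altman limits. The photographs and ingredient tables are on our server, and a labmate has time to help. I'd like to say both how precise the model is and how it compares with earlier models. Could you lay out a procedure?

Spend most of your effort on the reference weights. Nutrition5k adds up its labels from ingredients, and in fewer than 1% of test dishes a weight is vastly overstated. Scoring straight from the download inflates mass, energy and fat errors and spreads their agreement limits by as much as a factor of ten. When k of n labels are too high by a large amount E, MAE picks up around kE/n, but residual variance picks up around kE²/n.

1. Save one set of predictions and an untouched copy of the labels. Ask your labmate to do the audit without seeing the predictions.
2. Rank the dishes on every target and inspect the extremes for impossibilities, such as a multi-kilogram portion.
3. Search for unusual ingredient weights, and test whether each dish's ingredients sum to its stated mass. Include normal-looking dishes, because a believable mass can sit alongside a corrupt ingredient entry.
4. Compare flagged records with their photographs and correct the gross weight errors, logging each change. Don't later edit or discard a dish merely because the model misses it, as it may simply be difficult.
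5. Recompute mass and every nutrient for the corrected dishes.
6. Score the saved predictions against each label set. With d as prediction minus reference, MAE is the mean of |d|, root mean squared error is the square root of the mean of d², bias is the mean of d, and the limits are bias ± 1.96 standard deviations of d.
7. Present the two sets of results together, with the number of records changed.

Expect the greatest changes in the limits and root mean squared error for mass, energy and fat. Carbohydrate changes less, and protein MAE generally doesn't improve. The drop comes from better references, so don't describe it as a gain in the model. Those references will still have other faults, such as unlisted ingredients.

Use the original-label scores when comparing with earlier papers, and quote the corrected ones when you state your model's precision.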